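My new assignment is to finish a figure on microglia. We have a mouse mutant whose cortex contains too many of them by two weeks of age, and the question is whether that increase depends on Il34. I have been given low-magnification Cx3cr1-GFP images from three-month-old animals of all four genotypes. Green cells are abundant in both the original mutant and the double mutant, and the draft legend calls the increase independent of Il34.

Cx3cr1-GFP labels monocytes and the macrophages of the meninges and vessels as well as microglia. These are normally a small share of the cortical signal, but I cannot assume that in a double mutant. If they build up, they could conceal the very loss of microglia that would show dependence on Il34.

I therefore need double mutants at two weeks, when the original increase is already visible. Sparse labelling then, followed by abundance in adults, would point toward another source.

I also need thin confocal planes with laminin outlining the pia and vessels. I will count surface, perivascular and parenchymal cells separately, and test each group for P2RY12 and TMEM119, which support microglial identity, and CD206, which favours border macrophages. Iba1 marks both and settles nothing. Nor does a parenchymal position, since incoming cells can settle there.

Reactive microglia can lose their usual markers, so ambiguous cells may require lineage tracing. The legend could still prove right, but I will keep it only if timing, location and identity agree.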